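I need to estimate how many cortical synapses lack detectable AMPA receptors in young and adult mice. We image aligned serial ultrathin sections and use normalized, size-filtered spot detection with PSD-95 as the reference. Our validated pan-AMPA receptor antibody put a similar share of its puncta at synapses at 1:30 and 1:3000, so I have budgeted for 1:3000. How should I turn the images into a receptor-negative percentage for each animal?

Revisit 1:3000 first, because understained synapses will count as receptor-negative. Dilution thins synaptic and other puncta alike, so their ratio can survive while you lose roughly half or more of your detections. That expectation rests on little data, so calculate receptor-positive synapses per µm³ in your pilot images. Stain both ages at a dilution that preserves this density, keeping the synaptic share for comparing antibodies. Then report 100 × (1 − receptor-positive reference synapses/all reference synapses) per animal, describing the result as undetected receptor, since absence is unproven.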